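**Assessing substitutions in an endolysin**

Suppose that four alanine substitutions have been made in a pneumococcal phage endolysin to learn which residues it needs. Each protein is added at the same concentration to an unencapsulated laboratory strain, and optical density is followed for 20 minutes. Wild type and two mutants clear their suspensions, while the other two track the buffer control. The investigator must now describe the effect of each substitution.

The two flat traces do not yet demonstrate inactivity. Lysis is often S-shaped, and a mutant that shows nothing for an hour may eventually kill about as thoroughly as its parent. Follow the suspensions for three hours or longer, until the declines level off. This minimum is provisional, as enzymes differ.

After correcting for the control's decay, fit a falling logistic curve with total drop ΔOD, midpoint t0 and width parameter τ. Tabulate lag, t0 − 2τ, separately from maximal rate, ΔOD/(4τ), to distinguish starting late from lysing slowly.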